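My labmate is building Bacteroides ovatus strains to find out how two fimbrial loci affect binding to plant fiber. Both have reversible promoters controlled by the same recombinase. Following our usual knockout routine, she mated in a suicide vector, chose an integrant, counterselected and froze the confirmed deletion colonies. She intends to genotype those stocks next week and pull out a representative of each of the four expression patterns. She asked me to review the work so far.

She should return the recombinase to one deletant on a replicating plasmid, then cure that plasmid before choosing representatives. Her stocks are close relatives and probably preserve whichever pattern dominated the original culture. Plasmid-driven flipping can erase that preference, allowing a single parent to yield even the rare patterns.

I would hold selection until each promoter amplifies well in both directions, withdraw the antibiotic for several passages, and genotype sensitive colonies confirmed to lack the gene. Support comes from just one system, so she should count the patterns she recovers without assuming equal shares.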